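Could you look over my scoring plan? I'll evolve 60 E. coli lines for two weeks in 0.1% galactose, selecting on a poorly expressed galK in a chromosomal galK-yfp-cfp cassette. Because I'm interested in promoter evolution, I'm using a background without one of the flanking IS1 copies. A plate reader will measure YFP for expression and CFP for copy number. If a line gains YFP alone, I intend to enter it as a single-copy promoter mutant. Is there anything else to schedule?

Yes, schedule galK qPCR and promoter sequencing before making those entries. Under your conditions, some clones amplify galK while their CFP stays at the starting level. Losing the IS1 greatly reduces amplification but does not end it, so your rule would count amplified lines as promoter mutants. These clones probably carry duplications that form without the repeat and exclude cfp. A CFP increase remains good evidence of amplification. It is the unchanged reading that you cannot rely on.

Start by streaking each candidate line. Choose one high-YFP colony and one sibling that resembles the ancestor, which gives you a comparison from the same culture. Grow both overnight in your evolution medium, because extra copies are readily lost without selection. Prepare genomic DNA from them and from the single-copy ancestor.

The most important choice is the qPCR target. Put it inside galK, since primers in cfp would only count the marker again. Choose a reference gene well outside the amplified region. For each primer pair, run a genomic DNA dilution series, fit Ct against log10 DNA, and convert the slope to E = 10^(−1/slope).

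Next, run both assays on every sample in three technical replicates. Subtract the colony's mean Ct from the ancestor's, calling the difference a for galK and b for the reference. By the Pfaffl method, relative copy number is (E for galK)^a divided by (E for the reference)^b.

Then sequence the promoter from those same preparations. You need both results, because sequence alone will not explain a bright clone whose promoter is unchanged.

Wherever the bright colony has higher dosage than its sibling and the ancestor, enter amplification and retest the entire YFP-only class. For colonies with neither extra copies nor a promoter change, look farther upstream or for mutations acting in trans. Keep every YFP-only line marked as unassigned for now, and move it to your promoter column once its clone shows one galK copy and a mutated promoter.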